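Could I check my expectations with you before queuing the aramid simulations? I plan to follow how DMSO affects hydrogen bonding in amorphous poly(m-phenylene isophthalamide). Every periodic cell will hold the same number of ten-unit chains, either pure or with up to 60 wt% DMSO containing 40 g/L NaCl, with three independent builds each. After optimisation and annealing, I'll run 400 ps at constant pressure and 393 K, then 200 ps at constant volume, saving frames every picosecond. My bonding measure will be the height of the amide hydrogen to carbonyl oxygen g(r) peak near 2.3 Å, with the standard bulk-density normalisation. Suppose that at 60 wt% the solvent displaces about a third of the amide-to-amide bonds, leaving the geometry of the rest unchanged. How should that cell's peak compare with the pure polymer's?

The height of a g(r) peak is the local density of carbonyl oxygens around an amide hydrogen divided by their average density in the cell. With bond geometry unchanged, the local density is proportional to the number of amide-to-amide bonds per hydrogen. The average density is the fixed number of carbonyl oxygens divided by the cell volume. The peak therefore scales as bonds per hydrogen multiplied by cell volume.

The risk is that swelling offsets the loss of bonds. With two thirds of the bonds remaining, a 1.5-fold expansion would cancel the decrease entirely. At 60 wt%, each gram of polymer is accompanied by 1.5 g of solvent. Taking rough densities of 1.3 g/cm³ for the polymer and 1.0 to 1.05 g/cm³ for the hot salt solution, about 0.77 cm³ of polymer gains about 1.45 cm³ of solvent. The cell grows roughly 2.9-fold, far beyond the break-even point.

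The short constant-pressure run could leave the density incompletely relaxed, but an error of even 10% would not alter the direction. Cancelling the effect would require the solvated cell to be nearly twice as dense as expected.

The 60 wt% peak should therefore be higher than the pure polymer's, by roughly two thirds times 2.9, or about 1.9-fold, despite the loss of a third of the bonds. Read directly, it would wrongly suggest that DMSO promotes amide-to-amide bonding. The simulations can go ahead, but the measure should be the coordination number, obtained by integrating 4πr²ρg(r) to the first minimum with each cell's own carbonyl oxygen density, or a direct count using distance and angle criteria. Either should recover about two thirds of the pure value. Counting amide contacts with DMSO oxygen and chloride separately would show where the displaced hydrogens went.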